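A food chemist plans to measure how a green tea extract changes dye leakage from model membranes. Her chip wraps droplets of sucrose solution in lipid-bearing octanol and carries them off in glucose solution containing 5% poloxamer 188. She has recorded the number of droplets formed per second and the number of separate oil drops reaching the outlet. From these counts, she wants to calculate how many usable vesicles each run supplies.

A double emulsion leaves an oil drop behind whether it becomes a vesicle or bursts. Suppose N droplets give V free vesicles, R ruptures and S stalled, oil-capped structures. Then N = V + R + S. Even at one oil drop per event, the outlet count measures V + R, so it cannot determine V.

Retained dye distinguishes V from R, and a fluorescent membrane label reveals the caps of S. She should therefore run a small labeled sample and calculate yield as filled, uncapped vesicles divided by N.

Each loss has its own remedy. With glycerol absent, 5% poloxamer can make R approach N, possibly through interfacial tension gradients. Yet other labs routinely obtain intact vesicles, and the disagreement is unresolved, so her own count must decide. If R dominates, she should try 0.1% w/v in the carrier and 0.02% within.

If S then dominates in her salt-free system, limited evidence from one setup favors slightly squeezed droplets moving near 1 mm/s, more concentrated or more anionic lipid, and finally 60 seconds at 2,000 × g.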